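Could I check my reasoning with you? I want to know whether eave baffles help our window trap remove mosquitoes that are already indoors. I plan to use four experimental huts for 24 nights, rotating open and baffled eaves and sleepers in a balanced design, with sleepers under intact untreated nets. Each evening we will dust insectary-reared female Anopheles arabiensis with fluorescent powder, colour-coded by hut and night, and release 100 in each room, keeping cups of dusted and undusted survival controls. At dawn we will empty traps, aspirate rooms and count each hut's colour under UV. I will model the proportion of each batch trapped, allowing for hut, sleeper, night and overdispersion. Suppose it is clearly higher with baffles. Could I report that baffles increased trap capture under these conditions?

Take one batch of 100 females and consider where they can be at dawn. They may be in the trap, still in the room, dead or hidden somewhere, or gone through the eaves. Our outcome is the number trapped out of the number released, so every one of those fates stays in the denominator.

The obvious worry is that open eaves let mosquitoes escape, while baffles keep them inside with more chances to find the window. That is exactly how baffles might help, so it belongs in the effect we want. We would have trouble if we divided by the number recovered, because escapes would shrink the denominator differently between treatments. Using the whole batch avoids this, and it also means that mosquitoes missed by the aspirator cannot distort the result.

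Could the trap count include the wrong insects? Baffles may alter the entry of wild mosquitoes, but those carry no powder. Strays from other huts and survivors from earlier nights carry other colours. A female that leaves and returns to her own hut before being trapped has still been removed from the original batch.

Powder could impair flight or survival, but both treatments receive it, and the cups will reveal any substantial mortality. Intact untreated nets prevent feeding and introduce no insecticide to kill or repel. Differences in sleeper attractiveness, window lighting or scavenging ants should be spread across treatments by the rotation. If the baffles themselves redirect light or airflow towards the window, that is again part of their effect. Insectary females may behave differently from wild ones, but your wording already confines the claim to the conditions tested.

I would go ahead as planned, and I am confident that the risk of a misleading comparison is low. If the proportion is clearly higher, you can report that baffles increased window trap capture of released, insectary-reared Anopheles arabiensis under these conditions.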